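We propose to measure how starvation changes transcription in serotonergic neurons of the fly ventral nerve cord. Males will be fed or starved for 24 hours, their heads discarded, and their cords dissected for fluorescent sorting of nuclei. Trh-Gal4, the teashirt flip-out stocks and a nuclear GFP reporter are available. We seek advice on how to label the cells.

**Review**

Letting a marker decide what gets collected raises the question of what else carries it, since those cells' properties will be ascribed to the target. An antibody meant to deplete helper T cells can also slow a mouse myeloma, probably because both bear CD4.

Similarly, the Trh/teashirt flip-out catches a few lateral subesophageal and posterior lateral protocerebral neurons, the former possibly sugar-responsive, so its lengthening of sips cannot be assigned to the cord alone.

To confuse this study, though, those cells would have to enter the sample, and their nuclei leave with the heads. The usual labelling is sound. Drive nuclear GFP with Trh-Gal4, with or without the flip-out, and sort as proposed.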